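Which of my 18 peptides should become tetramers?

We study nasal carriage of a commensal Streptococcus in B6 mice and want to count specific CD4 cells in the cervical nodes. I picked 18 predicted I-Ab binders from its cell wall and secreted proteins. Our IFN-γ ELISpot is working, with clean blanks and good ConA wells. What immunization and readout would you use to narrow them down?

Most people would inject the streptococcus and test each peptide in the plate. That risks discarding an epitope that would make a perfectly good tetramer, probably because a response shared among many epitopes leaves only a few spots for each.

Turn it around. Prime with two pools of nine peptides (100 µg each, subcutaneously, with 25 µg LPS in incomplete Freund's), and keep adjuvant-only controls. At day 12, culture 500,000 purified node and spleen CD4 cells with 300,000 irradiated naive splenocytes for about 46 hours. Alongside your blanks, ConA and an irrelevant peptide, test subpools of three at 25 µg/mL per peptide and, crucially, titrated whole killed streptococci. Those wells ask whether the expanded cells see their epitope after natural processing.

Both blank-subtracted responses must beat the controls. Peptide spots alone are insufficient. Resolve promising subpools in new mice, then make two tetramers.

Nobody should promise you a particular sensitivity gain, as the evidence is thin. Your proof is more enriched CD44-high CD4 binders after nasal colonization than after sham treatment, with little CD8 staining.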